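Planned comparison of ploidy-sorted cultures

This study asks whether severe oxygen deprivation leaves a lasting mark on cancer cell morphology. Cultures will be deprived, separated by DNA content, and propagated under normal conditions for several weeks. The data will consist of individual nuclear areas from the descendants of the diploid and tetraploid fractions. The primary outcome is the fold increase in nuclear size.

Ordinarily the sibling diploids would serve as the control, but sorting does not undo their exposure. Their nuclei may grow during propagation, giving a ratio near one even when both fractions are enlarged.

We will therefore carry never-deprived diploids through equal passages and calculate fold increase as each fraction's median area divided by theirs. Size and ploidy will be checked in all fractions at separation, periodically, and at the passage analyzed. Such convergence is not established across cell lines, so these repeated measurements will determine which population, if any, has moved.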